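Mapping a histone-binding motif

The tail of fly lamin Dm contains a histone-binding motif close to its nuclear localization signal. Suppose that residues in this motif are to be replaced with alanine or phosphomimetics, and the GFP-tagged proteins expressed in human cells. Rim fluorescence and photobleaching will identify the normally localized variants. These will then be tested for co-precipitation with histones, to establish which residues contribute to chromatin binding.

A variant that reaches the nucleus poorly may recover fewer histones simply because less of it meets chromatin. A visible rim does not exclude this. In human cells, at least one phosphomimetic beside this lamin's localization signal forms rims and is mainly nuclear, but turns predominantly cytoplasmic once its CaaX farnesylation motif is disabled. Wild type remains able to enter.

Prepare wild type and each variant with both functional and disabled CaaX, and express them in a single line. At 24 and 48 h, record rims and classify about 200 cells per construct as nuclear, cytoplasmic or mixed, using 75% of the signal as the threshold for either compartment. Restrict photobleaching comparisons to like compartments. Since loss of CaaX itself weakens the rim, each background needs its own wild-type reference at similar expression.

A gap confined to, or much enlarged in, the disabled background indicates masking. Keep both forms of such variants, and test their histone binding with purified proteins before assigning a binding role. Take the others into co-precipitation as intact proteins, treating as normally localized only those that match wild type in both backgrounds.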